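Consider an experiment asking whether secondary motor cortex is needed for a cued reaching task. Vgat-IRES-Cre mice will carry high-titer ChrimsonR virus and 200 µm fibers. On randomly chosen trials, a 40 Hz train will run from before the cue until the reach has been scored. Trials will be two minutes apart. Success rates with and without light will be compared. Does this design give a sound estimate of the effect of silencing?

Start with how a trial produces a data point. Light drives GABAergic neurons, they suppress the cells around them, and the mouse succeeds or fails. The score is correctly labeled if the cortex was suppressed throughout the behavior on a lit trial and was working normally on an unlit one.

Next, write the period of suppression as T + R, where T is the train duration and R is the recovery time. Let G be the gap between the end of the light and the next behavior that is supposed to be unaffected. An effect can be misassigned when R exceeds G.

That is a real risk when one epoch is illuminated and another follows immediately, since G is then close to zero. In this cortex, fast ChrimsonR trains leave inhibition after the light, whereas 10 Hz already silences local cells fully. Such designs call for the lowest fully effective rate.

Now apply the condition here. The train continues until the reach is scored, so no later epoch remains in that trial. The next measured behavior comes two minutes later, which gives ample time to recover. Whatever makes inhibition persist, it falls in a pause that contributes no data. The fast train is appropriate, and the ordinary procedure follows.

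1. Allow at least two months for expression, so that the light can recruit enough inhibition.
2. Set 635 nm light to 2 mW at the patch cable tip, with 2 ms pulses.
3. Assign lit trials at random, keeping the full train and the two-minute spacing.
4. Run opsin-free mice the same way, to measure any effect of the light itself.
5. For each mouse, calculate D = fraction successful with light − fraction successful without light.
6. Compare D between the groups, treating the mouse as the unit of analysis.

This estimates the effect of silencing over the trial as a whole, which is the question being asked. Proceed at 40 Hz.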